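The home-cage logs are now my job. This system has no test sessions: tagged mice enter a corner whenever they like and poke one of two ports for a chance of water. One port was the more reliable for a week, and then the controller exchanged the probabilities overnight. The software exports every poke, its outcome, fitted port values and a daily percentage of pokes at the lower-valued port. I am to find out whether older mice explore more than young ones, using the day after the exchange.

Continuous logging still leaves me with a two-option reversal, and a week is plenty of practice. Once the values cross, every habitual poke at last week's port enters that percentage. Older mice could score higher purely through persistence. Starting my window at the crossover won't help, since the bias can run on for dozens of pokes.

I need the earlier days too. I'll establish each mouse's preferred port and its lower-value rate during stable performance, when habit supports the better choice. Then I'll separate the later lower-value pokes by port, keeping both denominators. An age gap in both periods would fit randomness. A gap only in returns to the old port would fit habit or sluggish relearning.

Treating pokes as trials, I'll fit the full log with P(old) = logistic(βΔQ + κΔH), where the differences are old minus new in value and choice history. Each history starts at zero and becomes (1 − η)H + ηc, with c = 1 if poked and 0 otherwise, and η free.

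None of this is validated for our cages. I'll simulate a pure habit change (κ) and a pure randomness change (β), and leave both explanations open unless my analysis distinguishes them.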